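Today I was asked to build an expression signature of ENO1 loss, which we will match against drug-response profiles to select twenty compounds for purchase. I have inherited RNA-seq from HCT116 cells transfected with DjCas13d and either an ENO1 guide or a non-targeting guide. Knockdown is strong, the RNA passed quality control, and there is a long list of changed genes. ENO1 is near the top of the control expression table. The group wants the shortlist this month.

My shortlist can only be as good as this gene list, and ENO1's abundance worries me. Lots of target means lots of activated Cas13d cutting other RNAs. DjCas13d can move hundreds of genes that way without visibly harming rRNA, so passing quality control settles nothing. The non-targeting samples had idle enzyme and cannot cancel the effect. I could end up buying compounds that mimic RNA damage.

I'll check whether Cas13d reads fell in the targeted samples, then rebuild the signature using hfCas13d with targeting and non-targeting guides. It should give roughly the same depletion with far fewer side effects. If it doesn't deplete enough, I'll change guides.

Published experience is mixed, so I'll first test both enzymes here with an untargeted fluorescent reporter. For each, I'll divide targeting by non-targeting signal at 24 to 48 hours. Repeated values below one would suggest collateral cleavage, although normal values wouldn't clear an enzyme.

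At comparable knockdown, I'll leave DjCas13d-only genes out of the signature. I'll confirm its leading genes without Cas13 before we order anything.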